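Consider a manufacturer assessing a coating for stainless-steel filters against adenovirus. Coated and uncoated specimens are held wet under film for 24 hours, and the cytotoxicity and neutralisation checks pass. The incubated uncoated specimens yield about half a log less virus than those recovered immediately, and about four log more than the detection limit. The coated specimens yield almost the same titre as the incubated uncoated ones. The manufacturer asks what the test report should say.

Report the standard reduction and state that the coating showed no appreciable activity against this virus under these conditions. Calculate it as U − C, where U and C are the mean log₁₀ titres per cm² on the incubated uncoated and coated specimens. Include the replicate spread and the usual validity checks, among them minimum control recovery.

A small reduction can mislead when the substrate itself removes much of the virus, as steel filter can with coronavirus OC43 during prolonged wet contact. The warning is an uncoated loss well above one log, or titres close to the detection limit. Such a result calls for matched plastic dishes to separate substrate activity from decay, followed by a brief drying test if the substrate proves active.

Here the bare steel lost only half a log, a figure that already includes both natural decay and any action of the metal. About four log of measurable range remained in which an effective coating could have shown itself. No additional control is needed. The conclusion applies to this virus, substrate and exposure, and other combinations require their own assessment.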